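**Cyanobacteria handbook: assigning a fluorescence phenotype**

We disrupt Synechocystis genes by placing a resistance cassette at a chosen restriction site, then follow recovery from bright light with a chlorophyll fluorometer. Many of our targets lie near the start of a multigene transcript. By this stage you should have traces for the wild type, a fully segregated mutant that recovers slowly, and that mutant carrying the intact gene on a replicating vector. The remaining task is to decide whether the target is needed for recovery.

Most people overlay the traces, confirm cassette resistance and accept a normal curve as proof. However, the vector's insert can recombine with the chromosome and reactivate later genes that the cassette silenced. A single crossover leaves resistance intact.

1. Harvest the cultures you put in the fluorometer, including an empty-vector strain, because a separate culture may differ genetically.
2. Quantify transcripts of the later genes in every strain. This matters most, since it shows whether you restored more than the target.
3. Probe the locus in rescued clones by Southern blot to detect vector integration or cassette loss. Isolating free plasmid cannot exclude an integrated copy.
4. Credit the target if recovery is normal while the later genes remain off. If they are on, credit only the operon.
5. Resolve doubtful cases by giving the mutant only the later genes and verifying their expression. This tests whether their loss caused the defect.

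Do this even when independent transformants agree, since all can be affected. The recombination explanation rests on limited, indirect evidence, so let your own blot decide.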